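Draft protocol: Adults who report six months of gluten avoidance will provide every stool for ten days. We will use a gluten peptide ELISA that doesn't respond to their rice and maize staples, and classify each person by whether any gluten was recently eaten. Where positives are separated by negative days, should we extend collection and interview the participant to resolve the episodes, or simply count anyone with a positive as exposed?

Comments: Cross-reaction with substitute cereals is the natural first concern, and the assay's specificity answers it. A signal that vanishes and returns is more awkward, because one event can masquerade as two. Grams of gluten can produce another positive a week or more later, following negative days, that looks just like a small new lapse.

This may well happen here, but it misleads only someone assigning positives to particular exposures. Old and new peptides both mean that gluten was recently eaten, which is all that is being asked. Take the second option.

1. Collect for the ten days planned.
2. Assay two portions of each homogenised stool.
3. Record "recent exposure detected" for anyone with a positive.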